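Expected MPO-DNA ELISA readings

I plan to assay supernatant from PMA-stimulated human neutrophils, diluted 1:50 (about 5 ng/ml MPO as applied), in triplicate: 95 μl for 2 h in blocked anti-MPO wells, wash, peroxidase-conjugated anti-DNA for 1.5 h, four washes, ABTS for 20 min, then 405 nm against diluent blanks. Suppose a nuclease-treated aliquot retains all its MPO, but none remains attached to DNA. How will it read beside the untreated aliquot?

Let's draw the two wells. Both capture MPO, but only the untreated one holds DNA attached to it. In the digested aliquot, any loose DNA fragments leave with the first wash, so the anti-DNA conjugate has nothing specific to bind and is washed away too.

We do still have MPO in that well, and MPO is a peroxidase that can oxidise ABTS. Could it supply enough colour to hide the loss of DNA? At 5 ng/ml, our 95 μl contains about 0.5 ng, or roughly 3 femtomoles. Let's assume that all of it is captured and stays active, and allow a rough 10–50 ABTS oxidations per molecule per second. Over 20 minutes, that gives about 40–200 picomoles of product. In around 100 μl, with a light path of about 3 mm, we get an absorbance of roughly 0.005–0.02.

To add a few tenths of an absorbance unit, the enzyme would need to perform at least ten times better than our upper estimate. In practice, capture is incomplete, some activity is lost during the incubations, and the peroxide in the substrate tends to inactivate MPO. The conjugate's horseradish peroxidase is much more efficient with ABTS, and each captured stretch of DNA can bind several conjugate molecules. MPO's own colour would therefore matter only if the untreated signal were itself barely above blank. A sample well with the conjugate omitted would measure that contribution directly.

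We should expect the nuclease-treated aliquot to read at or just above the diluent blank, close to zero after subtraction, while the untreated aliquot gives a clearly higher signal. Retaining all the MPO will not preserve the reading, because at this loading the colour depends almost entirely on the DNA attached to it.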